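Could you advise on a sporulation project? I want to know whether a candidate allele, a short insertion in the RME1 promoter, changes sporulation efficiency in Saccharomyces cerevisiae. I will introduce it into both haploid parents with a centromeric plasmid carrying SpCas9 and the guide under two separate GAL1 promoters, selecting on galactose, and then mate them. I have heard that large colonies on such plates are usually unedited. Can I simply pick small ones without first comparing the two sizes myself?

Yes. With this design, the promoters recombine and remove Cas9 while keeping the plasmid selectable, and the resulting large colonies are rarely edited. Mating those unchecked would probably give you a diploid without your allele, making it look irrelevant to sporulation. Up to nine in ten small colonies carry the insertion when the guide is good, although a poor guide can yield none. A harmless edit leaves growth normal once the plasmid is gone. Pick small colonies for each parent, confirm them by PCR across the site and sequencing, and mate verified clones after plasmid loss.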